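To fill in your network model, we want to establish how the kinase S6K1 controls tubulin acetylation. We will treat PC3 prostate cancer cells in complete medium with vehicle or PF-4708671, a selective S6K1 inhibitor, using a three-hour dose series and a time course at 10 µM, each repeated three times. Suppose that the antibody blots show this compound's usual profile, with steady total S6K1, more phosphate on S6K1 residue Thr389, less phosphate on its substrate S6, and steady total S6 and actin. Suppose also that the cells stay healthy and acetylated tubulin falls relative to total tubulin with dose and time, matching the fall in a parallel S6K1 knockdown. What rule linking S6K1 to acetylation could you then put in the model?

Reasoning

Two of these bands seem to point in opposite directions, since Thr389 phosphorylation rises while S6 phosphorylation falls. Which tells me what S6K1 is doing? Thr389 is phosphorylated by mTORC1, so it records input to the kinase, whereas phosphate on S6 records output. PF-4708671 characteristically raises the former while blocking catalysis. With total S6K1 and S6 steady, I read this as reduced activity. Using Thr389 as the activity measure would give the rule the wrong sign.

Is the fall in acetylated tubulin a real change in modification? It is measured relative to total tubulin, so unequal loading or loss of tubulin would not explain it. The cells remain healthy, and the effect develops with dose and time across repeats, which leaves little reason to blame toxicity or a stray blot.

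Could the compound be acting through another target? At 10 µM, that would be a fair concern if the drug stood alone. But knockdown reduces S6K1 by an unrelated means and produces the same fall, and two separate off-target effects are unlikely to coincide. Can I go further and credit catalysis? That would require the drug to leave everything else about S6K1 intact, and the blots show that it does not. The same amount of protein now carries more phosphate on Thr389, so some of the dephosphorylated form has been lost. If that form has a job of its own, perhaps as a scaffold, both the compound and the knockdown would impair it.

I thus have two accounts that fit every band. In one, acetylation needs S6K1 to phosphorylate a substrate. In the other, it needs dephosphorylated S6K1 to be present. Further repeats would not help, because the compound shifts activity and phosphorylation together.

For the model, I would record a positive, possibly indirect influence of S6K1 on tubulin acetylation in PC3 cells, leaving open which form is responsible. That influence is well supported, whereas a requirement for kinase activity is not established. To settle it, I would restore normal or catalytically dead S6K1 to depleted cells, alongside versions that prevent or mimic Thr389 phosphorylation, and see which recover acetylation.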